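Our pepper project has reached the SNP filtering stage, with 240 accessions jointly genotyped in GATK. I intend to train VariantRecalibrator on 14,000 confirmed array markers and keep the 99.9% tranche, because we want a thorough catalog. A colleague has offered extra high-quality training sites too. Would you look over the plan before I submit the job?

Make one change: remove the array markers that your own reads measure poorly. Your tranche must retain 99.9% of truth sites, so even a few percent of badly called markers drag the cutoff down and admit artifacts genome-wide. They also distort training. Your colleague's sites cannot lift that retention requirement while the bad markers remain truth.

Extract the marker records from your pepper calls, keeping those with QD ≥ 2, FS ≤ 60, MQ ≥ 40 and SOR ≤ 3. Label this subset `training=true,truth=true`, and run the model on all your raw SNPs.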